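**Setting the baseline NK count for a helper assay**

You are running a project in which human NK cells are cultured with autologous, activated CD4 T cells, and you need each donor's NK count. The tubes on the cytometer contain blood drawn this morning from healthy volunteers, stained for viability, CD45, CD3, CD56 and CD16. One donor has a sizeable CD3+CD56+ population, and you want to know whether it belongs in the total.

The usual approach is to count CD3−CD56+ lymphocytes, and its weakness is that it misses NK cells that have picked up CD3. This happens during direct culture with activated T cells, which can also leave them dim for CD4. Your tubes contain freshly drawn blood that has never entered those cultures, so the conventional gate is appropriate.

Select live CD45+ lymphocytes, exclude doublets, and count the CD3−CD56+ events. Set the CD3 boundary as you normally would, using a fluorescence-minus-one control if needed. Use CD16 to describe NK subsets without requiring it on every cell. Apply the same procedure to all donors.

Leave the CD3+CD56+ population out of the NK total and report it separately if it is of interest. Some ordinary blood T cells express CD56, and their frequency varies considerably between healthy people. Including them would inflate this donor's NK count. If the population looks unusual, check compensation and the singlet gate as you would for any sample. These baseline tubes need neither a tracking dye nor a wider CD3 gate.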